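Can a real defect pass a careful test? A mutant protein may withstand heat normally in dilute buffer, yet prove less stable in a thick polymer solution, probably because crowding encourages clumping. Likewise, losing the tumour suppressor p53 may add little to colony formation by engineered breast cells until growth supplements are briefly withheld. Both defects need a second difficulty before they show.

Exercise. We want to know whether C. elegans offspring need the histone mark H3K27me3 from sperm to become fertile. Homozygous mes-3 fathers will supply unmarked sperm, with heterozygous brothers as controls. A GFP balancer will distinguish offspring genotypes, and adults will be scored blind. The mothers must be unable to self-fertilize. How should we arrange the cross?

Solution. Preventing selfing means choosing a background, and a forgiving background can conceal a requirement. Convenient fog-2 mothers might act like the dilute buffer or rich medium, making the mark seem dispensable. The analogy cannot identify the right mothers, since the mechanism here is unknown.

Sterility reportedly requires mothers that are both mes-3/+ and homozygous for temperature-sensitive fem-2, although comparative data are lacking. Take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts) kept at 15 °C. Shift L4 hermaphrodites to 24 °C, pick their GFP-positive feminized daughters, and confirm that they cannot self. Mate and rear at 15 °C. Expect unmarked sperm to leave even heterozygous offspring mostly sterile, and establish that result before substituting any other feminizing mutation.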